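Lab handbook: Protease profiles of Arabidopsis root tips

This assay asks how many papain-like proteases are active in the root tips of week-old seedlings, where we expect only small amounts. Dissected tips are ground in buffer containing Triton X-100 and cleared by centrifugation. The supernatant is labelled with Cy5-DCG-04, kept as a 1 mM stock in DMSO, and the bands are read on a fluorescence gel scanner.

Hydrolyse the probe to its free acid before labelling. The stock is an ethyl ester, whose bands in such extracts can be mostly nonspecific.

1. Incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour to remove the ester. Longer treatment risks damaging it.
2. Dilute it immediately, 100-fold, into extract at pH 5.5 with DTT, which favours protease activity. Label for an hour.
3. Count only bands blocked by E-64 pretreatment, since some background may remain.
4. Run untreated probe alongside initially, because the benefit is not established for roots.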